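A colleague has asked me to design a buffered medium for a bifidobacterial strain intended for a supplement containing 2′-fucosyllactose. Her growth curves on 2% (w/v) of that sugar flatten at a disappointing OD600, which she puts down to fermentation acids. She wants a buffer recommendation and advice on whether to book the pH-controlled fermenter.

Recommending a buffer now would treat an untested explanation as fact, and might overlook a gain available from simply using less sugar. Biomass can decline as this oligosaccharide increases, with 2% costing nearly half the peak yield. The evidence is slim and the cause unknown, so I need this strain's response.

I will compare 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2%, leaving inoculum and base medium unchanged. A known utilizer, a sugar-free control and a matching lactose series will run alongside. I want three biological replicates followed for roughly 72 hours, in case growth restarts, plus initial and final pH and residual sugar.

If blank-corrected final OD rises and stays flat, an acid or nutrient ceiling is plausible, and buffering is worth testing. If it peaks and falls, a simple ceiling is insufficient, though pH could still contribute. I would then repeat the peak independently, report the shortfall as 1 − (OD at 2% / peak OD) and try sugar from another source. We can decide about the fermenter once we know the best concentration.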